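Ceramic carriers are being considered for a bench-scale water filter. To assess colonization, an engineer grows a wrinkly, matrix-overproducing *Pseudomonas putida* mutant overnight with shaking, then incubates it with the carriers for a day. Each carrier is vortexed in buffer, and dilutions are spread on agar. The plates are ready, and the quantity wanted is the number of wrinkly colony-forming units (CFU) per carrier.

Matrix costs energy, so smooth variants can spread overnight and then attach alongside producers. A plate therefore holds W wrinkly plus S smooth colonies. With k = dilution factor × recovery volume / plated volume, total CFU is k(W + S), whereas wrinkly CFU is kW.

Counting everything thus inflates the answer by 1/(1 − f), where f = S/(W + S). A smooth third means 1.5-fold inflation.

Because f is uncertain for this organism, measure it. Disperse and plate both inoculum and carrier harvest, score each type, and compare fractions to see when smooth cells accumulated.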